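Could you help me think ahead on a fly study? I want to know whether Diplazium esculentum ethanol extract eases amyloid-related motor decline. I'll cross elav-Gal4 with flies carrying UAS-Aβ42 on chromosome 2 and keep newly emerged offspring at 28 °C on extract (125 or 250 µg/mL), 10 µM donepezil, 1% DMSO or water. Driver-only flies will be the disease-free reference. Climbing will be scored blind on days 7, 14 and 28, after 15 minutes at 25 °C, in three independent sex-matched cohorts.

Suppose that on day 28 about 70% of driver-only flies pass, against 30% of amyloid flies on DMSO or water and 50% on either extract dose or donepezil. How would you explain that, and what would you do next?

Neuronal Aβ42 causes a progressive loss of climbing, and 28 °C promotes both Gal4 activity and ageing, so 30% passing against 70% in driver-only flies is a plausible deficit. The matching water and DMSO groups indicate that the solvent contributes little.

Could the transgene's insertion site be responsible? The offspring carry just one copy opposite an intact chromosome, and most insertional disruptions are recessive. More decisively, treated and untreated amyloid flies carry the same insertion, so it cannot create the difference between them. For it to mislead you, it would have to cause a dominant motor defect that also happened to respond to both extract and donepezil, which is far less likely than ordinary Aβ42 toxicity.

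Moving from 30% to 50% recovers half of the 40-point deficit. Equal results at both doses suggest that the response has levelled off by 125 µg/mL, although a small difference could be missed. Matching donepezil gives you a benchmark for the size of the benefit, without establishing a shared mechanism.

Provided the cohorts agree, the explanation is that the extract partially relieves motor decline in Aβ42 flies, about as well as 10 µM donepezil. Next, use the day 7 and 14 scores to see whether the decline was slowed, try lower doses such as 30 and 60 µg/mL, and measure soluble and insoluble Aβ42 and acetylcholinesterase activity in heads to explore how it works.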